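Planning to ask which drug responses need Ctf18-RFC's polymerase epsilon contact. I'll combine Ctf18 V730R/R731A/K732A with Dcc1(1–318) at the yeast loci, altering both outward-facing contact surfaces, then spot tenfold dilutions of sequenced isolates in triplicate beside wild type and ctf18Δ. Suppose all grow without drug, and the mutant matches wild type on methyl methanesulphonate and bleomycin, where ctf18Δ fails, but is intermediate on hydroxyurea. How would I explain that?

The deletion shows that Ctf18 is needed under these drug conditions, while the double mutant asks how much of that need runs through the altered surfaces. The first concern is that three substitutions plus a truncation might destabilise the clamp loader, making the mutant simply a weak allele. To explain the hydroxyurea result, the loss of complex would have to be large enough to limit growth there while leaving resistance to two other drugs untouched. Gross destabilisation should push the mutant towards ctf18Δ on methyl methanesulphonate and bleomycin too, and it does not. A modest loss exposed only by hydroxyurea is possible, but it is the less likely explanation for changes aimed at outward-facing surfaces, away from the RFC core. Normal subunit recovery in a Ctf18 pull-down would close that gap.

The second concern is that some polymerase binding might survive. Altering both surfaces makes substantial retention unlikely, but a weak remnant could contribute to the intermediate growth. This limits how firmly the contact can be called wholly dispensable, without reversing the difference between drugs.

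That difference has a reasonable mechanism. Hydroxyurea depletes dNTPs and slows essentially every fork, so placing Ctf18-RFC beside the leading-strand polymerase could matter particularly for PCNA loading and replication checkpoint signalling. Scattered alkylation lesions and strand breaks may be handled adequately by a loader that reaches DNA without that tether.

The best reading is therefore a partial separation of function. The polymerase epsilon contact is needed for full hydroxyurea resistance, but is largely dispensable for methyl methanesulphonate and bleomycin resistance at the doses tested. The mutant outgrows ctf18Δ on hydroxyurea because the loader remains present and retains useful activity when poorly tethered. The plates support that conclusion, although they do not identify which downstream process suffers.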